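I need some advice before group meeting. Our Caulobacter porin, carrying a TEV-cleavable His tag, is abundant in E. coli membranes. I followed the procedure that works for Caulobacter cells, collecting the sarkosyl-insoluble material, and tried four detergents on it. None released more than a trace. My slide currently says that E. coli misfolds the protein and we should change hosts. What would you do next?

That slide may blame expression for a problem created during extraction. Sarkosyl can make a recombinant porin unextractable even when the native preparation works, and all four attempts followed sarkosyl.

Apply 1% SB3-14 or 5% Elugent straight to total membranes, beside pretreated controls. Ultracentrifuge and blot equivalent amounts of every fraction, including the wash. Evidence for this effect is thin, so let that comparison decide. If direct extraction works, omit sarkosyl and assess folding after purification. Check cleavage before scaling up, because SB3-14 can disable TEV.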